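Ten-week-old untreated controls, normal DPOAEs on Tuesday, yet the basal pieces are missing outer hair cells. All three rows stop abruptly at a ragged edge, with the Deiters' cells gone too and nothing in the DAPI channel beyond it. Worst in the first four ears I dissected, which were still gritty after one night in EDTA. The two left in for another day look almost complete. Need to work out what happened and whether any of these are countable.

I almost certainly tore these during dissection because the bone was not fully decalcified. Real loss would usually leave supporting cells and scars, whereas a ragged edge with no nuclei beyond it means the tissue came away. Tuesday's normal DPOAEs and the better ears after another day in EDTA both fit. I may also have trimmed too close when removing the lateral wall. Phalloidin will confirm a tear if the reticular lamina simply breaks off without scarring.

The two later ears should be countable, as are stretches of the first four with all three rows and their Deiters' cells intact. I'll mark torn stretches as missing data, exclude them from the denominator, and keep their length for frequency mapping, using the inner hair cell row where it survives. If too little base remains, I'll use those four for apical and middle counts only and replace them with spare controls. The same exclusion rule must apply, blind, to treated ears.

Next time I'll give fixed ears two to three days in 10% EDTA at pH 7.4, rocking at room temperature with daily changes. The bone should dent easily under forceps, and anything gritty goes back for another day. If the hook still tears, I'll leave a strip of spiral ligament attached and practice on a spare ear first.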